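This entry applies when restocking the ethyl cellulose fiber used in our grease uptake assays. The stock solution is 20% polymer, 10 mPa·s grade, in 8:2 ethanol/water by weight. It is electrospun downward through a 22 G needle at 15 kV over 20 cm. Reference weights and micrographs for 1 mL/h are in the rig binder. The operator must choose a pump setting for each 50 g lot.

1. Start the fume hood, ground the collector, and check the pump's pressure capacity, because fast feeding produces considerable ethanol vapor and back pressure.
2. Test all of 1, 10, 30, 60, 100, and 150 mL/h. Spinning degrades around 10 but can stabilize at 100–150, so retreating to the reference rate may cost a hundredfold in output.
3. Accept a cone that has receded into the needle if its jet is steady. This marks the desired regime, in which flow probably outpaces drying at the tip.
4. Vacuum-dry and weigh a ten-minute collection from each setting, because some of the polymer fed ends up on the walls.
5. Inspect samples by electron microscopy instead of assuming that fast jets land wet. Expect porous, unbeaded microfibers that are more regular than the reference.
6. Record the fastest setting that repeatedly gives a stable jet and separate fibers free of beads. Rescreen after any recipe change, since the window is known from just one formulation and apparatus.
7. Use another procedure for nanofibers, solid fibers, or strong mats, which this regime cannot provide.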